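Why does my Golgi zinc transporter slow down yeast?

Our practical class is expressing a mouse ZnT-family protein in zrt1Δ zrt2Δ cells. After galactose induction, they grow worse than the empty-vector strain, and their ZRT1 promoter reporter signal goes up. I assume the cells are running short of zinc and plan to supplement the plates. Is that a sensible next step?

Yes. That reading can mislead with an ER or Golgi ZIP, which releases zinc into the cytosol and may cause an excess that the chelator TPEN relieves. Yours is a ZnT, which moves zinc out of the cytosol, and the rising reporter agrees with a shortage. Spot both strains on galactose plates across a modest range of added ZnCl₂, including none, at doses the vector tolerates. If the ZnT strain itself improves and approaches the control, zinc limitation is a reasonable explanation. A transport-dead version would help check for expression burden.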